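A score that responds to an incidental trait will pick out whatever has that trait. Two things I've been reading show it.

When software locates a small infrared image within a stained slide by mutual information, it rewards corresponding patterns without asking what they represent. Tissue lying over bare glass counts, so windows containing both can defeat the correct position.

Yeast geneticists judge size control by the volume a daughter gains before committing to division. Slow growers gain less in the same time, and appear to have lost an inhibitor. Timing the wait directly, at matched birth size, separates the two.

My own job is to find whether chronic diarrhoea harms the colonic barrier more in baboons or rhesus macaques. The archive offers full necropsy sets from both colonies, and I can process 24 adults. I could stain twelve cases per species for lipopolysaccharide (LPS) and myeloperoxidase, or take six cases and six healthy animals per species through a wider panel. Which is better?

My groups, too, may differ in a side contributor. Normal retention and resident cells are my glass edges and growth rate, and the species with more would seem worse injured. Healthy African green monkeys show such an offset, though its cause is untested: both colonic markers exceed healthy rhesus levels and overlap those in chronic SIV, with intact epithelium and scarcely any LPS in peripheral nodes. For baboons I can only suspect an offset, of unknown direction.

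I'll take the second design, since raw staining can't rank species. I'll express each case against its own species' healthy range, measure percentage damaged epithelium with claudin-3, and stain axillary nodes for LPS and E. coli. To call a barrier failed, I'll require a rise, breaks and spread together.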